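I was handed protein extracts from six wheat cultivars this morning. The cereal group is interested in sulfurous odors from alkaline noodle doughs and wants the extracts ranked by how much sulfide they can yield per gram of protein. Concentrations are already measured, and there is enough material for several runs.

My first instinct is to help the sulfur off with a reductant, but hot alkali does that job unaided. Ascorbate actually suppresses albumin's yield badly in NaOH at 80 °C, so it stays on the shelf.

Each tube gets 0.5 mg protein in 50 µL, 100 µL of 0.4 M trisodium phosphate for tighter replicates than hydroxide gives, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only with the zinc trap in place will I cap and shake at 95 °C for 45 minutes. That timing suits albumin. I cannot assume it suits wheat, so I will also try 30, 60 and 90 minutes and check recovery with an albumin spike.

I will wash the zinc pellets, develop methylene blue with acidic N,N-dimethyl-p-phenylenediamine and ferric chloride, and measure at 663 nm, taking blanks and sulfide standards through everything. Nanomoles divided by milligrams gives µmol/g. My ranking will describe alkali-labile sulfur, including some from gluten's disulfides. Whether it predicts odor is a separate question.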